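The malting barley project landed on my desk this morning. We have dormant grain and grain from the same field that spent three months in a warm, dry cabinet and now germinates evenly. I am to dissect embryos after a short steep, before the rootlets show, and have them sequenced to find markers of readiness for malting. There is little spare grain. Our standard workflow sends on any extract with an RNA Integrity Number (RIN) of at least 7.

That threshold worries me, because it may sort my samples by treatment. Warm afterripening can take about two units off the RIN of fully germinable seed, and a short steep may leave the deficit in place. The figure comes from red rice and may not transfer, so my first job is to measure the gap in barley embryos.

I will extract a few replicates of each lot in one session. If the dormant RNA is intact and the cabinet lot is consistently lower, I will accept the difference and save my grain. Poor controls, erratic replicates or scores far below 6 would send me back to the protocol. I will then negotiate a threshold that fits the pilot, with a single degradation-tolerant library preparation throughout.

Any marker could be tracking RNA condition, and regressing out RIN could remove the good markers too. I will therefore also imbibe both lots under conditions that I have confirmed prevent germination. If two sets share a low RIN but only one diverges from dormant grain, degradation alone becomes a poor explanation.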